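Equal hanging times, you might think, mean equally capable mice. But a neurologically impaired mouse can stay on an inverted cage lid as long as its healthy neighbour, probably by moving little and hooking on with feet and tail. A single thin rod, where it must lift its hindquarters and travel, is more likely to expose the deficit.

You could misread a dish of cells just as easily. Mutate a kinase to resist a drug, and you may weaken the enzyme while growth carries on normally, probably because another kinase helps out. To see the damage, you measure how well the enzyme phosphorylates its substrate. Each time, the forgiving test leaves room for a substitute.

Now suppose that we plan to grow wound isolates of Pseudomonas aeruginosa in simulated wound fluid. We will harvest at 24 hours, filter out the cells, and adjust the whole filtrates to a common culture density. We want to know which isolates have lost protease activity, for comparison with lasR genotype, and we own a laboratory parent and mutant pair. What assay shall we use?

A substrate that many enzymes attack would be our cage lid. The LasR-regulated proteases are the failing grip, and any others might act as the tail, or the spare kinase. That is an untested explanation, but it warns us that we could undercount deficient isolates.

And in synthetic cystic fibrosis medium, the usual substrate, hide powder, does miss clinical lasR mutants while working on the laboratory pair. We should suspect it in wound fluid too. So use casein and elastin: 30 µL on a milk agar disk for 16 hours at 37°C, and 100 µL with 10 mg of Elastin-Congo Red. Check both on clinical parent and mutant pairs grown in your fluid, and never let a normal hide reading overrule two low results.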